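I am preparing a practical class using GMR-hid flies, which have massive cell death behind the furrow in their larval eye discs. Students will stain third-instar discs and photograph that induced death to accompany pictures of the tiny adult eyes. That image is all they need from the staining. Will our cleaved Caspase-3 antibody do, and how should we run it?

Yes, it will. Caspase-3 can fall short when you need the natural death in normal discs. For that job you would test cleaved Dcp-1 on your own controls, since labs get mixed results. Your students only need to show strong induced death, which Caspase-3 detects well.

Have them fix and permeabilize the discs, stain at 1:500, and add a fluorescent anti-rabbit secondary with DAPI. They should photograph the region behind the furrow, along with a no-primary control at matching settings. Go ahead with the antibody you have.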